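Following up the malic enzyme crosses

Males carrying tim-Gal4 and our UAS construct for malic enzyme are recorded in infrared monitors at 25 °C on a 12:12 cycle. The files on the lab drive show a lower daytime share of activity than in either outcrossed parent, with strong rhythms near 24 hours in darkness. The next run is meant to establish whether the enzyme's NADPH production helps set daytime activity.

Add tim-Gal4-driven lacZ and luciferase to the next run. Unrelated proteins can produce such shifts with period and rhythm strength intact, and the parents, which make no driven protein, cannot expose this.

1. Prepare nine genotypes: enzyme, catalytic mutant, lacZ and luciferase, each driven and outcrossed, plus the outcrossed driver. Match background, copy number and preferably vector and insertion site to isolate protein identity.
2. Record about 32 males each, simultaneously so that conditions match, through five light-dark days and at least four dark days.
3. Score each fly's (D − N)/(D + N) per lighting condition. Inspect the day and night means, D and N, to see which moved.
4. Compare lacZ and luciferase with their parents, because the artifact has no established universal size.
5. Use ANOVA and Tukey's test. Specificity requires consistent differences from both unrelated proteins and both parents, unexplained by UAS-only differences. If unrelated proteins reproduce the shift, report no evidence of specificity.
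6. Credit catalysis only if the enzyme also differs from its mutant at comparable abundance, since noncatalytic functions could contribute.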